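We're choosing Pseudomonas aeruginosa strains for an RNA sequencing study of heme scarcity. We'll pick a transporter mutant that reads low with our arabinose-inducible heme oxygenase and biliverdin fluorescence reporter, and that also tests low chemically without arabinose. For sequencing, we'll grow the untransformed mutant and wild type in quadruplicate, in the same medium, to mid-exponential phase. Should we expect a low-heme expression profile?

Your selection happens entirely in the presence of a probe that acts on its target, while your prediction concerns cells without it. A manipulation can change how cells tolerate being observed, creating a difference that depends on the observation. Immature mouse eggs with added chromosomes can fail to divide disproportionately when filmed, possibly from light damage, even though controls get the same illumination.

Your deletion could similarly change how cells cope with a heme-degrading enzyme. The untransformed mutant might have less heme than wild type, the same, or more. Outright reversal does occur with this reporter, though other mutants hold their direction. You could therefore label a response to surplus heme as a response to scarcity.

The test without arabinose doesn't settle it, because those cells aren't sensor-free. They still make some oxygenase, the plausible but unproven culprit. Before sequencing, grow the untransformed pair under your exact RNA harvest conditions. Measure heme per unit biomass by pyridine hemochrome and by porphyrin fluorescence, subtracting an unheated blank. Treat the mutant as low in heme only if both say so.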